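Can the days before a test decide its outcome? Purified rat insulin-producing cells divide in response to glucocorticoids when dosing starts soon after plating. After about a week in serum-free culture, they can ignore the same treatment despite remaining alive.

Mice that watch others receive tones and shocks learn that fear more readily themselves. In the C57BL/6J strain, however, housing observers alone from the preceding day weakens their later learning. Neither effect is explained, but both show earlier circumstances persisting into a standard test.

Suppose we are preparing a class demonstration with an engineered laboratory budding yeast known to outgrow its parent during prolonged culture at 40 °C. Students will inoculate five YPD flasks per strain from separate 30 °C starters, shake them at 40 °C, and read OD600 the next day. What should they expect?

They too will be testing material conditioned elsewhere, with the starter in place of the waiting dish or solitary cage. In yeast specifically, a thermotolerance benefit can take two passages to emerge, perhaps while components made at 30 °C are diluted. The class may well see a tie and conclude that the engineering failed. Begin a week ahead:

1. Start five lineages per strain at OD600 0.1 in YPD at 40 °C.
2. Record densities every 24 hours and reset to 0.1 in fresh medium.
3. Complete about seven passages, adding more if either strain drifts.
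4. Have students compare 24-hour densities from the stable passages.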